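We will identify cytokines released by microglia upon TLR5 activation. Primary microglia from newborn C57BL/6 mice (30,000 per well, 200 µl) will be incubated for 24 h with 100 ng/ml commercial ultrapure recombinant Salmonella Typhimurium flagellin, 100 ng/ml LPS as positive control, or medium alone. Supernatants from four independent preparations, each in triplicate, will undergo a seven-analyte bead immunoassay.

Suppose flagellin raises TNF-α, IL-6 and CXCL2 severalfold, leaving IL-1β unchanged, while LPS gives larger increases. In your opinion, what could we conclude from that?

Let's follow the signal from the tube to the beads. We start with recombinant flagellin, which could carry LPS or lipoproteins that activate TLR4 or TLR2. Ultrapure preparations typically contain below roughly 0.05 endotoxin units per microgram, so our dose would deliver about 0.5 pg/ml LPS at most. We would probably need tens of times more for a severalfold response. Lipoproteins escape endotoxin testing, but at this grade and modest dose they are also an unlikely explanation.

Next, the cells make cytokines, and we collect only what leaves them. TNF-α, IL-6 and CXCL2 are readily secreted. Some will be consumed or stick to plastic, but that would not create an increase over medium. IL-1β can stay behind as an intracellular precursor until an inflammasome is activated, and extracellular flagellin reaches that cytosolic machinery poorly. Its flat reading therefore says nothing about precursor synthesis.

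We can conclude that flagellin induces release of TNF-α, IL-6 and CXCL2 from these microglia, without detectably increasing IL-1β release at 24 hours, most likely through TLR5. Losing the response in TLR5-deficient cells or with a blocking antibody would establish the receptor. LPS is the stronger stimulus at these doses, although equal masses of different ligands cannot rank the receptors' maximal effects.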